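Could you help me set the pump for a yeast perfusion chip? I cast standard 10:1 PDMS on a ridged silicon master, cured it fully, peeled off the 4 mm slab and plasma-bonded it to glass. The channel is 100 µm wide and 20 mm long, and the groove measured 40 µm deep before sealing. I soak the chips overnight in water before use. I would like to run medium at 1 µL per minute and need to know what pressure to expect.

You can calculate straight from the dimensions you have. Depth measured before sealing is unreliable for water-softening films, such as poly(vinyl acetate) with cellulose nanocrystals, that are soaked and then bonded with heat. Those need pressing on the mold to retain their channels. Your slab is crosslinked PDMS, which water does not appreciably soften, and plasma bonding joins the surfaces without making the bulk flow. A thick slab also readily spans a channel of these proportions. No extra processing or depth correction is called for.

Use ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)]. Take viscosity μ as 0.001 Pa·s, length L as 0.02 m, flow Q as 1.67 × 10⁻¹¹ m³/s, width w as 100 × 10⁻⁶ m and height h as 40 × 10⁻⁶ m. That gives about 0.8 kPa, far below what a sound plasma bond holds.

Add the resistance of your tubing and any inline filter. Then prime the chip, clear the bubbles, inspect the ports for leaks and weigh a timed collection from the outlet to confirm the flow.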